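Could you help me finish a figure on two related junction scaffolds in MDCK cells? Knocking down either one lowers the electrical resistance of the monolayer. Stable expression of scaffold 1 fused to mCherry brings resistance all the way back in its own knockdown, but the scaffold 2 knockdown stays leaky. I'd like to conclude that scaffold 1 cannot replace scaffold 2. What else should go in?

Your only failed replacement used a protein carrying mCherry. A tag can spare a scaffold's usual job yet prevent it from covering for its paralog, so complete self-rescue cannot validate that failure. Put untagged, knockdown-resistant versions of each scaffold into both knockdowns, alongside the fusion and empty vector. Compare expression by immunoblot, and resistance against control monolayers. If untagged scaffold 1 seals the scaffold 2 knockdown, it substitutes at that dose. Claim otherwise only if it is adequately expressed, rescues its own knockdown and still fails where scaffold 2 works.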